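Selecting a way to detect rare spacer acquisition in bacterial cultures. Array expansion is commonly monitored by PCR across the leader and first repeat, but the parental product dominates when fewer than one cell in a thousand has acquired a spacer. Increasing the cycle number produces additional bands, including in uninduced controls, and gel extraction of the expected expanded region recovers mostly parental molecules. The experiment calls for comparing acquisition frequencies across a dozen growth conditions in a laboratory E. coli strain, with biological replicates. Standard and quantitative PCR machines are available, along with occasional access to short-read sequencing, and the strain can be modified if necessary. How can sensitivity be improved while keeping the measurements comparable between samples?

I'd move to a chromosomal selectable reporter, in which adding one 61 bp repeat-spacer unit restores the reading frame of an antibiotic resistance gene. Such reporters have been published for E. coli type I-E, and they turn rare events into colony counts without PCR bias.

Grow at least three independent cultures per condition, stop induction, allow a short, fixed recovery, and plate dilutions with and without antibiotic. Report resistant colonies per viable cell. Uninduced and inactive Cas1 controls give the background, and colony PCR on 10 to 20 survivors per condition confirms expansion. Keep generation numbers similar, and note that spacers containing stop codons are missed.

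Two alternatives are useful if the array must stay native:

- Amplicon sequencing with unique molecular identifiers counts expanded and parental arrays together and identifies spacers. A frequency of one in 100,000 needs about a million templates for ten events, so pool barcoded samples into one deep run.
- Selective PCR, using primers whose 3′ base mismatches the start of the existing first spacer, is a cheaper qPCR screen, although it captures only some new spacers. Normalise to a single-copy locus.

Calibrate either with an expanded clone diluted tenfold serially into parental cells. Avoid extra cycles, which encourage repeat mispriming and heteroduplexes, the likely sources of your spurious bands and parental carryover.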